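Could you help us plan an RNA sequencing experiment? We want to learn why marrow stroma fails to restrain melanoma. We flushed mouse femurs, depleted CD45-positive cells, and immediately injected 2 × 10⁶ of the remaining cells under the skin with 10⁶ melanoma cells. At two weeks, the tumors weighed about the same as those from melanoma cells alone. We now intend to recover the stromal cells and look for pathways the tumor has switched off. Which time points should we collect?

First establish whether your stroma really fails. Suppression can weaken as stromal cells are added, being clear at one per ten tumor cells, slight at equal numbers, and absent at your two per tumor cell. You could spend the sequencing budget explaining a failure that disappears at a lower dose.

1. Keep 10⁶ melanoma cells per injection and add 0, 10⁵, 10⁶, or 2 × 10⁶ fresh stromal cells, using about twelve mice per group.
2. Weigh tumors at two weeks, with 10⁵ versus none as your primary comparison. Laboratories have had mixed results, so confirm any suppression independently.
3. Check that an equal number of CD45-positive cells does not reproduce the effect.
4. If the low dose works, sequence samples from that dose, your original dose, and tumors without stroma. Collect within the first three days, because the stromal cells soon become scarce and probably act early. Include host cells, since suppression appears to require Ly6G-positive cells.

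If no dose works, limit your conclusion to the doses you tested.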